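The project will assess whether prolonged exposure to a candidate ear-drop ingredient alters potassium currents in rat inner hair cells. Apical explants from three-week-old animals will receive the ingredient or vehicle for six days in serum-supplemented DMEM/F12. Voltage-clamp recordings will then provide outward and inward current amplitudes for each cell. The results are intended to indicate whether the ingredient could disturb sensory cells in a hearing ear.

Potassium currents in cultured inner hair cells reflect how much resting transducer current the medium allows. Post-hearing gerbil cells remain recordable for at least eight days, yet millimolar calcium closes most transducer channels. They lose fast BK current by about day 5 and regain immature I_K1, about 100 pA by day 8. Vehicle controls that regress this way could mask harm.

The gerbil evidence is limited and may not transfer, so a pilot will check rat cell survival and currents in ordinary and low-calcium media. The latter will contain roughly 2.2 mM HEDTA, adjusted to a verified, endolymph-like 40 µM free calcium, to increase transducer current and help retain BK current.

We will quantify BK current 0.7–1 ms into a step from −84 mV to approximately −25 mV. Hyperpolarising steps from −64 mV will reveal I_K1, with very negative voltages excluded from leak fitting.

Testing will proceed only if controls retain measurable BK current. Treated cells will be compared with six-day controls and acute tissue. Any BK loss may reflect transduction block rather than direct action.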